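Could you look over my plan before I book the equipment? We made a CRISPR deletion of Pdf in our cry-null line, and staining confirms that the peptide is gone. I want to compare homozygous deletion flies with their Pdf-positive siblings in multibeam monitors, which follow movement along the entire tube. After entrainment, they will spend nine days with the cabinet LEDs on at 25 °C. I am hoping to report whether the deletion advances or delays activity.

Once CRY and PDF are both absent, the time of peak activity depends on light intensity strongly enough to reverse your answer. Extra beams and sibling controls will not expose this, since cry flies with PDF keep nearly the same phase across intensities.

1. Book three compartments, giving about 30, 300 and 1,000 lux inside the monitors. Put roughly 30 flies of each genotype in each. Note the LED type, entrain them alike and check that brighter compartments are no warmer.
2. Keep all nine days for assessing rhythmicity and period, but read phase from a day-two cosine fit. Expect the deletion flies to run fast and then lose their rhythm.
3. Using circular means, compute ((deletion − sibling + 12) mod 24) − 12 for each compartment. Bootstrap individuals to compare these values, and fill in light levels wherever they jump by nearly half a day.
4. Confirm the pattern with a fresh cross, because exact phases vary among stocks and runs.

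If the signs disagree, report that the deletion's effect depends on brightness and give the direction at each level.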